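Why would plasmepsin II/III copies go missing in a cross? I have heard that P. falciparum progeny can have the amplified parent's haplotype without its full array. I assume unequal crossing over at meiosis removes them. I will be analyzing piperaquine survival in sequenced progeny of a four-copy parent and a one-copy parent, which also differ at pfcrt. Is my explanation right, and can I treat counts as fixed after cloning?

Progeny with that haplotype do range from one copy to several, often below the parental count. Whether the loss occurs before, during or after meiosis is unknown, so your mechanism is only a possibility. Counts also vary within a cloned culture, so don't treat cloning as fixing them.

The practical concern is that a scan can find pfcrt and miss the array, despite extra copies lowering sensitivity in a piperaquine-resistant pfcrt background. Poor agreement between markers and dosage weakens the signal and is a likely explanation, although small scans can also miss modest or background-dependent effects at stable loci.

You can do the right analysis without settling the mechanism. Take DNA as close as practical to the passage you assay. For every phenotyped clone, estimate copies as coverage over the repeat unit divided by coverage over its single-copy flanks. Keep fractional values, since you are measuring a culture average. Check how those values are distributed between the pfcrt genotypes, then fit survival against copies within each genotype and report both slopes with confidence intervals.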